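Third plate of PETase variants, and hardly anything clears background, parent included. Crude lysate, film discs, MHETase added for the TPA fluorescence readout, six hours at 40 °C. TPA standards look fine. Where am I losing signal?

You are probably making too little product, since even the parent fails and the standards read well. Six hours on film is demanding for dilute lysate. I would check these in order:

- There may be too little active PETase. Check the soluble fraction by gel and p-nitrophenyl acetate activity against empty vector. If low, induce at 18 °C overnight and lyse in less volume.
- The parent may be dying. Wild-type Ideonella PETase loses activity at 40 °C, so try 30 °C for 24 to 48 hours.
- The film may be too crystalline. Use washed amorphous PET, avoiding biaxially oriented film.
- Lysate may suppress detection. If you use Fenton chemistry, protein, Tris and glycerol scavenge the radicals it needs. Use phosphate buffer, remove protein, and prepare standards in matching lysate.
- The MHETase may be inactive, leaving product as MHET. Replace it if it fails on MHET alone.

Before screening again, run one control plate with purified parent, parent lysate and empty vector lysate at both temperatures. Spike separate empty vector wells with TPA or MHET. Weak TPA signal means interference, while weak signal from MHET alone implicates MHETase. If only purified parent digests film, improve expression. If neither does despite good spikes, try amorphous PET powder, which offers much more surface.

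If signal stays low, try adding MHETase only after removing the discs, allowing time to convert the MHET. Free MHETase can slow PET digestion early on, when there is little MHET inhibition to relieve. This may not hold for your enzymes, so compare both timings before switching.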